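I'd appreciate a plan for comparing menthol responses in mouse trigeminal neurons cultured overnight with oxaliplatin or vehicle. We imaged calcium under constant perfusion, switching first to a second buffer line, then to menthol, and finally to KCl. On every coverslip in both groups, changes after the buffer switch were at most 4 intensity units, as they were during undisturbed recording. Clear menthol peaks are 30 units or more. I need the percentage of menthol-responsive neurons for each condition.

Set each coverslip's cutoff at the mean of its buffer responses plus three standard deviations, and use it as it stands. This ordinary rule suits your recordings.

It would become misleading if oxaliplatin had made the neurons respond to solution delivery. The control would then include real calcium signals, driving the cutoff high enough to hide menthol responders. That situation calls for a fixed ceiling on the cutoff and a separate count of buffer responders. Your buffer switch, however, looks like undisturbed recording in both groups, so it gives a valid estimate of noise and a ceiling would add nothing.

Carry out the calculation as follows.

1. Identify viable neurons by their appearance and KCl response, applying the same criteria to both conditions.

2. Smooth all traces in the same way. For the buffer and menthol switches, calculate ΔF as the peak minus the baseline over the preceding 10 seconds or so. Use response windows of equal length, because longer windows tend to catch larger noise peaks.

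3. From all included neurons on a coverslip, calculate cutoff = mean(buffer ΔF) + 3 × SD(buffer ΔF). Given your values, it will lie far below the clear menthol peaks.

4. Count neurons whose menthol ΔF exceeds that cutoff, divide by the number of viable neurons, and multiply by 100.

5. Summarize the coverslips within each independent culture, and compare oxaliplatin with vehicle across cultures. Pair the conditions when they came from the same preparation, and avoid treating individual cells as independent replicates.

6. Plot the percentages for each culture and report the difference with its confidence interval. Include example traces covering all three switches, and state the cutoff rule in your methods.

If you later want to attribute the responses specifically to TRPM8, confirm that an antagonist of that channel blocks them.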